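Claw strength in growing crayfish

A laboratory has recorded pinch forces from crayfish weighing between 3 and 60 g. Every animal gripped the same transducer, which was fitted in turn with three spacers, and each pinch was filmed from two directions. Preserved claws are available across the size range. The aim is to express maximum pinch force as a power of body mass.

Juveniles spread their claws further on any given spacer, which invites raising their readings with a single force-angle curve. However, the strongest opening may itself change during growth. If juveniles pinch best wide open, adults may be the ones underestimated, and a single curve can push the exponent the wrong way.

First convert readings to fingertip force, allowing for sensor alignment and leverage. Then model each size class from its anatomy:

F(θ) = σ exp[−β(1 − L/Lopt)²] × (V/Lopt) × cos φ × Li/Lo.

Fibre length L, pennation φ and effective in-lever Li vary with opening θ. V is muscle volume and Lo the out-lever. Take peak stress σ and shape β from crayfish or close relatives.

Using nonlinear least squares, fit separately for each class the angle where L reaches its optimum, Lopt. Regress that angle on mass, and pool classes only if they agree. Scale each curve to a maximum of one, divide each force by the value at its angle, and refit the power law.

Evidence for shifting optima comes from one ant species, so let the crayfish fits establish the direction.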